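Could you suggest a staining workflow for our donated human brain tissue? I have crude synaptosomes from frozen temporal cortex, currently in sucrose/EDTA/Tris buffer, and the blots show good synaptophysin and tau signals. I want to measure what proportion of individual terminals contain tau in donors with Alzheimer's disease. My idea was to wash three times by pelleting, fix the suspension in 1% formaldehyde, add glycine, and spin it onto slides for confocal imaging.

Use EGS, or ethylene glycol bis(succinimidyl succinate), as your fixative, and let the terminals attach to charged glass by themselves. Formaldehyde clumps human synaptosomes as well as mouse ones, and a short, cold incubation followed by glycine is no safeguard. A terminal could therefore appear to contain tau that belongs to an attached particle, even after you reject the obvious clumps.

Get the coverslips ready first so that your sample never waits. Rinse them with ethanol, give them 20 minutes in 1% aminopropyltriethoxysilane at 60°C, rinse with water three times, and let them dry. Polylysine is a suitable alternative.

Your Tris must go because it consumes EGS, but use as few spins as will remove it. Pelleting and delays produce lasting aggregates even without fixation, and your sucrose buffer protects only partly. Resuspend in ice-cold PBS and push the sample through a 27-gauge needle once.

Freshly dissolve 4.56 mg of EGS in 100 µL of dry DMSO. Dilute this 1:50 into the sample for 2 mM, and wait 10 minutes. Then bring it to 50 mM glycine, pH 7.0, for half an hour at 4°C. Leave it on the coverslips for an hour, skipping the centrifuge, since the negative particles cling to the positive surface. Wash twice with PBS, treat with 0.05% Triton X-100 for 10 minutes, block, and add your antibodies.

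Try this on spare material first. The dispersion advantage is qualitative and comes from mouse cortex, and your antibodies need testing after EGS. Look for matching brightfield sizes in fixed and unfixed portions at the same density, and plate several dilutions to find one with well-separated objects. Neither test rules out aggregates already present, so also stain for VGLUT1 and VGAT, which seldom share a terminal. If many objects carry both, improve the handling before you report tau percentages.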